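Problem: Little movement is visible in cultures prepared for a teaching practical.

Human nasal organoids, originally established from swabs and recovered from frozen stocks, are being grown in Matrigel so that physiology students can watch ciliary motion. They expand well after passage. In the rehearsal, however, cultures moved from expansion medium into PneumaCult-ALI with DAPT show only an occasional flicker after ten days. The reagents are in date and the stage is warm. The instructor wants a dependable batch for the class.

Give the next batch about four days in growth-factor-free basal medium before differentiating it. The aim is to open a lumen in each organoid. In Matrigel, the ciliated surface normally faces the center, and a solid organoid probably has nowhere to extend cilia. Going directly to differentiation medium suits lung organoids because they stay hollow as they grow, whereas most nasal organoids do not.

1. Examine the rehearsal cultures for missing or tiny cavities before trying longer DAPT exposure.
2. Grow a fresh passage for about ten days. Vigorous growth alone does not indicate readiness.
3. Call the end of expansion day 0. Record the share of hollow organoids and the size of their lumens.
4. Replace the medium with Advanced DMEM/F-12 containing only 1% HEPES stock, 1% GlutaMAX stock and 1% penicillin/streptomycin stock. Exclude growth factors, DAPT and all other inhibitors. Repeat this feed on day 2.
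5. Repeat both measurements on day 4. Each should have risen.
6. That day, change to complete PneumaCult-ALI with its supplements, heparin and hydrocortisone, and add 10 µM DAPT. Renew it every two days.
7. Between days 10 and 14, focus on the lumen borders at about 400×. Divide the number of beating organoids by the total examined, including solid ones.
8. Verify differentiation with acetylated tubulin staining, or with higher FOXJ1 and SNTN expression than in expanding cultures.
9. Hold the class early in the roughly two weeks for which mature cultures remain stable.

This remedy can give dense cilia in nearly every organoid, but its advantage has not been quantified and findings elsewhere are mixed. Check it on your own stocks by keeping a few directly switched wells alongside. If one donor's organoids remain solid, try several pretreatment lengths against that control, bearing in mind that other durations are unvalidated.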